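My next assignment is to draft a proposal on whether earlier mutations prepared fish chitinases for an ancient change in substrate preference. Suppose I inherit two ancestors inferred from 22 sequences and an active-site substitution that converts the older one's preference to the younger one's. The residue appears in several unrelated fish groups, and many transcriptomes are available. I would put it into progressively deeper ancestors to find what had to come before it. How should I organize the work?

First I must rerun the existing pipeline, unchanged, on every homolog I can find, including the transcriptomes. My whole argument about what came before this substitution depends on where it sits in the tree.

The successful conversion doesn't settle that. In salicylic acid methyltransferases from plants, a substitution can deliver the shift yet fall off its branch with fuller sampling, while the shift stays put. Perhaps sparse sampling fuses later independent gains, or perhaps the alignment, tree or model explains it. I don't know that chitinases do this, but I could spend months studying preparation for an event on the wrong branch.

I'll note the site's posterior probabilities at both nodes and count the gains. Then I'll compare runs on the original 22, some random subsets and an alternative tree or model.

If one origin holds on that branch, I'll build the proposal around a likely cause. If it moves later, I'll call it sufficient and budget for testing revised candidates. If it won't settle, I'll state that timing is unresolved and postpone the deeper ancestors.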